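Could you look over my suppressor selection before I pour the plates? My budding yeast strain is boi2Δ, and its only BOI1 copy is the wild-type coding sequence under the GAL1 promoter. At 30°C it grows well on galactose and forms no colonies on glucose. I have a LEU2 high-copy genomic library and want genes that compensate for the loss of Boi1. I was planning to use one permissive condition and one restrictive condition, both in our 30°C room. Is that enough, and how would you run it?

Yes, those two conditions are enough. Boi1 selections need extra care when heat is what disables the protein. Some full-length mutants fail at 35°C but grow at 37°C, possibly because the hotter cells make more PI(4,5)P2, which supports a weakened PH domain. With those mutants, you would screen and select at 35°C. Your switch is the sugar, and the cells stay at 30°C, so no heat response enters the comparison. You can run an ordinary shutoff selection.

1. Grow the strain in galactose medium. Transform it with the library and, separately, with empty vector and with wild-type BOI1 under its own promoter.
2. Spread a small measured portion on galactose plates lacking leucine to count transformants. Aim to cover the genome several times over.
3. Spread the remainder on glucose plates lacking leucine, and plate both controls at the same density. The BOI1 control should grow, while the empty vector shows your background.
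4. Incubate at 30°C for three to five days. Cells may divide a few times on leftover Boi1, so ignore tiny colonies that also appear with empty vector.
5. Restreak candidates on glucose and recover their plasmids.
6. Put each plasmid into fresh cells of the starting strain. This is the most important check, because a chromosomal mutation that relieves glucose repression can also produce a colony.
7. Sequence the insert ends. Set aside clones carrying BOI1 or BOI2, which are expected, and subclone the others to find the responsible gene.
8. Check that each remaining clone leaves the GAL1 promoter repressed, using a reporter or by measuring BOI1 RNA on glucose.

Finish by comparing the confirmed suppressors with both controls in serial dilutions on the two sugars at 30°C.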